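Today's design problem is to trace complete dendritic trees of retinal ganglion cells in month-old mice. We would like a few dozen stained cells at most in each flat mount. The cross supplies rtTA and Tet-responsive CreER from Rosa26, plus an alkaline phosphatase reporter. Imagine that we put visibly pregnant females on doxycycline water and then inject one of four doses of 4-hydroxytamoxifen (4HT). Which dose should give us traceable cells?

Quite possibly none of them. In these mice, doxycycline begun after about embryonic day 5 (E5) labels few or no ganglion cells, however generous the 4HT dose. A female who looks pregnant is past that point. The system might become silenced, or CreER might have too little time to accumulate; we don't know.

Work from the plug instead. Begin doxycycline at E2–E4, testing 0.5–2 mg/mL in the water, and inject the mother once intraperitoneally with 4HT at E10–E12. Aim for 1–50 cells per retina. The window is approximate, the yield depends on dose, and some regimens give nothing. Even a good one leaves about a third of retinas empty.

Why not start at conception? That labels cells too, but some recombine without 4HT, so you lose some control of timing.

Pilot starts at E0, E2–E4 and after E5, with the doses and injection day fixed and doxycycline-only litters for each. Count actual cells, since some reporters faintly stain axon bundles without recombination. Then adopt a schedule that gives traceable cells and no labeled cells in its controls.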